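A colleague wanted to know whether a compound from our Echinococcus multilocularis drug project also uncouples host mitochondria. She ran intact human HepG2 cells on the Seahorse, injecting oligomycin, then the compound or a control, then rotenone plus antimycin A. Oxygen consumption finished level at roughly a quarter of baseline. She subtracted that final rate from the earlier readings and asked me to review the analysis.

Her subtraction is appropriate. It becomes misleading when rotenone plus antimycin A fails to lower oxygen consumption, as can happen in the parasite's intact germinal layer cells, because the mitochondrial share is then unknown. Her plate held human cells, and the inhibitors brought them down to a clear plateau. She can treat that remainder as non-mitochondrial and compare the compound's corrected rates with those of her vehicle and FCCP controls. A rise in respiration, accompanied by loss of membrane potential, would support uncoupling in the host cells.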